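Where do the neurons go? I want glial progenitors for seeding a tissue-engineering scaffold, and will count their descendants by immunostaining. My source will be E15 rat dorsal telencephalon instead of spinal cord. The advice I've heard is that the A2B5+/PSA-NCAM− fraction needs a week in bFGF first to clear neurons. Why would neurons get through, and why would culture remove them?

They get through because some neurons in that tissue carry A2B5 themselves. Expect about three quarters of your sorted cells to be βIII-tubulin+.

They survive poorly in the bFGF medium, whereas substituting PDGF-AA preserves them. They also stick less well to fibronectin/laminin, though that comes from bench experience rather than measurement. Overgrowth by dividing progenitors may contribute. Whichever effect dominates, neurons become undetectable by staining.

Grow your cells for seven days on fibronectin/laminin-coated dishes in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF, passage twice along the way, and then seed the scaffold.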